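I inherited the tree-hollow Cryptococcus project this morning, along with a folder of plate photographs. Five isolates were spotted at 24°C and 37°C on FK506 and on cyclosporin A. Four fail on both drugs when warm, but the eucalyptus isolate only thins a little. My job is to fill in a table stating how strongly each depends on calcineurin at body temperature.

I can only enter a probable minimum for the eucalyptus isolate. The drugs use different binding proteins, yet both could leave its calcineurin partly active, whatever they do in the other four. I expect deletion to hurt more, though precedent is slim. I'll make two independent deletions per background and spot them beside treated and untreated parents at both temperatures, scoring dependence from untreated mutant against untreated parent. Even leftover mutant growth could flatter this isolate, so I'll check whether its lead survives in triplicate shaken cultures over 96 hours.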